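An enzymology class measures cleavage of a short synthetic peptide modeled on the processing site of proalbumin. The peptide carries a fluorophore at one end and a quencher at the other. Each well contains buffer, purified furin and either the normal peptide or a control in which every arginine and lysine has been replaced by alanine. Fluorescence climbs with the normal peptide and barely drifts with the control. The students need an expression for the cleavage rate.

Most people would first subtract the control slope from the normal slope. To see whether that is justified, write each slope as background drift plus the signal from cutting:

S = d + k(v + u).

Here d is drift, k is the fluorescence gained per unit of product, v is the cleavage rate at the intended site, and u is the rate elsewhere. Destroying the intended site removes v, but it need not remove u.

That matters for whole precursors in cells, where backup sites meet proteases that vary by line. GDF15 R193A resists processing in SW480 yet gives mature-sized protein in Caco-2, possibly through residues 209–212. Such mutants need a full motif scan and validation in each host.

In these wells, furin is the only protease, and the control has no basic residues for it to recognize. Both cleavage terms are therefore zero for the control, whose slope is simply d. The ordinary subtraction holds. Obtain k from a product standard, take the initial linear slopes, and calculate rate = (normal slope − control slope) / k.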